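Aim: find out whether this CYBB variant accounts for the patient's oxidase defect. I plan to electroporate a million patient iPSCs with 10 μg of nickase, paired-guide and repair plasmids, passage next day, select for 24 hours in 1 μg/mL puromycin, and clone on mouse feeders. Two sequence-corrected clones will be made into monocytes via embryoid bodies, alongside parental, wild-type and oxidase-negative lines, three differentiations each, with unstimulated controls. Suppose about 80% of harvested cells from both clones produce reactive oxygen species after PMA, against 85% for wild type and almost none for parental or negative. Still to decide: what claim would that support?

The parental line skips electroporation, selection and cloning, so could that handling distort the comparison by damaging the clones' ability to make monocytes? Such damage would lower the proportion of responding cells, working against a rescue. Here both handled clones reach about 80%, close to the wild type's 85%, so they evidently make functional phagocytes. A lower total yield would not alter this, because the readout is a fraction of harvested cells. Nor could handling plausibly give two clones a working oxidase if the real defect lay in another gene.

The unstimulated controls establish that the signal depends on PMA, and the oxidase-negative line shows that it requires the oxidase. Agreement across two clones and three differentiations makes a clonal quirk or a lucky batch very unlikely.

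The result would support the claim that this CYBB variant causes the patient's oxidase defect, and that correcting it restores PMA-stimulated production of reactive oxygen species in a nearly wild-type proportion of iPSC-derived monocytes.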